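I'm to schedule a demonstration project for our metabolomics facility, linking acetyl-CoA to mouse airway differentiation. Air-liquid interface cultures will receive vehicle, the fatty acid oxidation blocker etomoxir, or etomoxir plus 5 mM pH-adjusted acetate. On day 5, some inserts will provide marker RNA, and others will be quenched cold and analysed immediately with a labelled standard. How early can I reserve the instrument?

Acetyl-CoA decay comes to mind first, but cold quenching and immediate analysis deal with that. What bothers me is that we'd be verifying a remedy's arrival before knowing whether cells can develop in its presence. If the remedy is itself inhibitory, a good delivery measurement only makes a false negative more persuasive.

Acetate, like citrate, can block this differentiation at 5 mM. Feedback on oxidation might explain it. We could then advertise "acetyl-CoA restored, defect persists" and wrongly rule out a shortage. With so little evidence, and mixed results elsewhere, I need our own answer.

So RNA goes first: three independent cultures, the planned groups plus acetate alone, matched sodium, and a day 0 baseline. If acetate suppresses the markers, I'll allow another round for titration. I'll reserve the instrument only if we find a dose that spares them.

In parallel I'll start ten-day cultures with SLC25A1 or ATP citrate lyase inhibited, to see whether cutting cytosolic acetyl-CoA production is enough to reduce ciliation. It can be, though not everyone finds so. I'll leave time for histone acetylation blots to confirm depletion, and for BMS-303141 or knockdown, before signing off a negative.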